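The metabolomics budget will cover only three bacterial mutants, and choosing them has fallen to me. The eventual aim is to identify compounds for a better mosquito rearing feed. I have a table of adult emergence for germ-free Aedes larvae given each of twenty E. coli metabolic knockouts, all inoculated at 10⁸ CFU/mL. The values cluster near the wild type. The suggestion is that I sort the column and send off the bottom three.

I could be ranking noise. So many added cells probably feed the larvae directly, hiding useful pathways however carefully I score emergence. Before choosing, I will rerun washed mutants and parent at about 10³ CFU/mL beside 10⁸, raising the low dose only if the parent fails. Starting sparse forces growth on the diet. I will plate water and fourth instars, then shortlist mutants that proliferate and colonise normally yet produce fewer adults. Masking has evidence only for fatty acid degradation, so recovery at 10⁸ will be my check for other pathways.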